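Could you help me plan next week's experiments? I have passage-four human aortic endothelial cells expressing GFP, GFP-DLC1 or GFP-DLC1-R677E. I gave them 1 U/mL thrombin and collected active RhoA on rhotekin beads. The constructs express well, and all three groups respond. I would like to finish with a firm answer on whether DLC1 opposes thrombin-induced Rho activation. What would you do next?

Image the basal membrane next. DLC1 can silence Rho there while your beads, which sample whole cells, recover just as much RhoA-GTP.

Add the active-Rho relocation sensor dT-2xrGBD to all three groups and plate them on fibronectin-coated glass. Film by total internal reflection fluorescence every 10 seconds, covering 3 minutes before thrombin and 12 afterward. For each cell, subtract background and divide mean footprint intensity by its prethrombin average. Compare the two-minute values across three or more independent experiments. If GFP and R677E climb while wild type stays level, DLC1 opposes activation locally.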